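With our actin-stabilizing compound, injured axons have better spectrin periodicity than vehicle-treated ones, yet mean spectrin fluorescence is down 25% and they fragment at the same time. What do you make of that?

My best bet is that the compound preserves order in the remaining lattice while itself depleting some spectrin. In cultured sensory axons, 10 µM jasplakinolide can leave bare stretches between ordered ones, though other stabilizers may not. Periodicity scores can rise when disordered spectrin disappears, or when only surviving stretches get measured. Unchanged fragmentation suggests that better order alone isn't protective.

First, score consecutive windows along a tubulin trace before fragmentation, comparing intensity with periodicity, and report the spectrin-positive fraction of axon length separately. Bright, ordered islands between gaps suggest patchy loss, while uniform dimming suggests general depletion, thinner axons or poorer antibody access.

Next, treat uninjured axons. If they also dim, the compound affects spectrin or its staining independently of injury, so try lower doses. A second epitope and a blot for βII-spectrin and αII-spectrin breakdown products will help separate masking from proteolysis. If you see cleavage, try adding a calpain inhibitor.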